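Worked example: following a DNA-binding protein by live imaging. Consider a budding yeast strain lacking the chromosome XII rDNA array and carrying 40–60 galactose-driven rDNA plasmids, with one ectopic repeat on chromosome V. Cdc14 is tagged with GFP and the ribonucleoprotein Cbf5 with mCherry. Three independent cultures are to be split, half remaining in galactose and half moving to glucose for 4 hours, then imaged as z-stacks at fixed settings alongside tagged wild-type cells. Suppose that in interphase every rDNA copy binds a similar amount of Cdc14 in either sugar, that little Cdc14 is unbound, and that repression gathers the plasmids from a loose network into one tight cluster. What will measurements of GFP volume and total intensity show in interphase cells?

The two measurements report different things. Total GFP intensity reflects how much Cdc14 is present, while GFP volume reflects how widely it is spread. In interphase, Cdc14 is held on rDNA through Net1, and with little unbound protein, the signal follows the rDNA copies.

Could the repeat on chromosome V confuse the picture by recruiting Cdc14 itself? It will bind some, but every copy binds a similar amount, and it is one copy among 41–61. It therefore carries roughly 2% of the signal in either sugar. Even if it lay well apart from the plasmids, it would add at most a faint spot, far too little to create or hide a rearrangement of the other 98%.

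In galactose, the plasmids form a loose network, so the GFP occupies an extended, irregular region. In glucose, they gather and carry their Cdc14 with them. Since binding per copy is unchanged, this packs about the same number of fluorophores into less space. Plasmid number varies between cells, so the comparison should use background-subtracted population averages from each split culture.

After 4 hours in glucose, interphase cells will show a clearly smaller GFP volume with about the same total intensity as the galactose cells. The signal will appear as one compact focus that is brighter per voxel, reflecting clustering of the silenced plasmids with their Cdc14 still bound.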